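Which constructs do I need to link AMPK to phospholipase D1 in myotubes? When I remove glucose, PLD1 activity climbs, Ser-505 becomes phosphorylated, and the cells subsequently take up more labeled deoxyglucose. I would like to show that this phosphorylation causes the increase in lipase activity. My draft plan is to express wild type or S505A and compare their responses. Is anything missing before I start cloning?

The increase you measure requires an enzyme that can catalyze the reaction and a signal that speeds it up. Removing either erases the increase. S505A reportedly lacks even basal lipase activity, so its failure to respond would exaggerate the case for phosphorylation. Any drop in glucose uptake could simply reflect loss of PLD1 function.

First, make S505Q. Glutamine cannot be phosphorylated, yet it preserves basal activity at this position. Support for that preference is narrow, and the reason alanine fails is unknown, so you can include S505A in the next step to check for yourself. At any untested serine, make both from the start. Alanine is fine wherever it leaves resting function intact.

Second, assay fed cells carrying mutant (M), wild type (W) or empty vector (V), with the constructs expressed equally. Calculate the retained fraction as (M − V)/(W − V). Without the subtraction, the myotubes' own enzyme can make a dead construct look active. If that background swamps the signal, knock down endogenous PLD1 and use knockdown-resistant constructs.

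Third, commit to a mutant before seeing any deprivation data. Its fraction should be close to one, given the spread among replicates. Discard anything close to zero. If nothing retains activity, these mutants cannot answer your question. Bear in mind that this criterion would not apply at a site whose phosphorylation is needed for resting activity, since every blocking residue would lower it.

Fourth, compare that mutant with wild type in the presence and absence of glucose. Show absolute activities as well as fold changes. An intact baseline with no rise supports your idea, as long as AMPK still turns on and the mutant's phosphorylation drops.

Finally, run catalytically inactive PLD1 and S505E. The inactive version shows what complete loss of function does to uptake, whereas your chosen mutant should look like wild type in fed cells. S505E may mimic phosphorylation, in which case its activity should exceed that of S505Q regardless of glucose.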